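A barrier can produce a negative result simply by keeping two things apart. I have read two examples today.

Kidney stones ground briefly by hand can give negative cultures despite containing live microbes, probably because the organisms stay locked in coarse fragments. A short bead-beating run makes a slurry and can uncover them.

Cells separated by a fine-pored insert can seem unable to exchange lipid, although unfiltered donor medium transfers it. The membrane possibly holds back large carriers, so direct contact looks necessary when it isn't.

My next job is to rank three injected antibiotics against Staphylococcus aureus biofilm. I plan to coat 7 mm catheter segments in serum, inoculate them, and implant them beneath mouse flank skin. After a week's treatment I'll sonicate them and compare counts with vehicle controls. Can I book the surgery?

My bacteria will also occupy a confined space, and restricted passage makes effects look small. The insert is the closer match, with drug in place of lipid. The stone's problem is release, and harsher extraction wouldn't help me, since it would only recover more untreated bacteria. I could end up discarding a good antibiotic.

Subcutaneous tubes have no blood flow and become stopped with tissue and immune cells, probably shielding their inner biofilm. So I'll revise before booking. I'll halve all segments lengthwise before inoculation, including controls, and seat each with its opened lumen down against the tissue, recording orientation again at removal.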